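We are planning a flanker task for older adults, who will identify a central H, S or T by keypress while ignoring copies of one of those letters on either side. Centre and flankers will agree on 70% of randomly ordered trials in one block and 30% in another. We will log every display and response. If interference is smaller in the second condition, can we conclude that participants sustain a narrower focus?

Check each flanker's history first. In first blocks of three-colour keypress Stroop, adjusting for whether a word last required the current response removes this kind of effect, though results vary by lab. Its contribution in flanker tasks is unsettled, but the same benefit would mimic narrowed focus.

Before excluding trials, find each flanker letter's last appearance as a flanker within that participant's block, however far back. Code whether the required key matches. Fit `congruency * block_type` to identical trials with and without that code, and withhold the focus claim if the interaction disappears.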